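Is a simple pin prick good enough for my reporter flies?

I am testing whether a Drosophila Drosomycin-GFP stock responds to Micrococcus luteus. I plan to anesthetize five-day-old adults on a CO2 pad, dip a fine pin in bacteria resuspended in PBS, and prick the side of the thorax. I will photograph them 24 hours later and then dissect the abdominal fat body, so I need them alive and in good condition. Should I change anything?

Your plan is the standard one, and you can use it as written.

The liquid around a wound becomes a concern with early third instar larvae. They have soft, pressurized bodies, and piercing them in PBS regularly pushes out gut and fat body. That is why they are punctured under mineral oil and chilled there before going back on food.

You are pricking five-day-old adults in the thorax, which has a rigid cuticle and is largely filled with muscle. A shallow prick there does not squeeze out the abdominal organs, so there is no reason to add oil.

Anesthetize a small batch, dip the pin before each fly, and insert just the tip at a consistent spot. Let the flies wake in a food vial laid on its side so that they do not stick. Include unpricked flies and flies pricked with sterile PBS, because injury itself can activate immune genes. Match sex and CO2 exposure across groups, and photograph them all with the same settings.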